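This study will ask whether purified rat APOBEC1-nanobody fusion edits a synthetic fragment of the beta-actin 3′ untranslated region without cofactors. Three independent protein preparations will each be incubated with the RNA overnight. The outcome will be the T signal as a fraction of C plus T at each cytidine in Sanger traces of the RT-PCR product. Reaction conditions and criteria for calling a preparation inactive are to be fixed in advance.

Activity will be judged at 37 °C in about 20 mM NaCl, including salt carried in with the protein. Physiological buffer could misclassify working preparations, since these fusions can lose all Sanger-detectable editing at 75 mM NaCl or 25 °C. As results differ between laboratories, parallel duplicates will cover 75 and 150 mM at 37 °C, and 20 mM at 25 °C. No-enzyme reactions will define background, because cold, salty samples may still edit. We will call a preparation inactive only if warm, low-salt reactions also fail after the RNA and primers have been verified.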